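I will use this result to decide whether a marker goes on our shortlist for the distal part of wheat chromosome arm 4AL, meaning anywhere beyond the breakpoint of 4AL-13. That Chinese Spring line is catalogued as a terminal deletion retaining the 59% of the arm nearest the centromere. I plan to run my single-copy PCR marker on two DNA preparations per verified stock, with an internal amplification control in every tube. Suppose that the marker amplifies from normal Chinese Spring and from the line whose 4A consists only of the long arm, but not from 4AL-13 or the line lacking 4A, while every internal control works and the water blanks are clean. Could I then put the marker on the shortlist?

Losing the product when 4A is absent places the marker on that chromosome, and keeping it in the long-arm line places it on 4AL. Its absence from 4AL-13 then points to the segment missing from that stock. Could either negative just be a failed reaction? Degraded DNA or inhibitors should also affect the internal control, and a chance dropout would have to recur in both preparations of just those two stocks. With clean blanks supporting the positives, I find a technical explanation very unlikely.

Could the deletion chromosome have kept shortening over generations of seed increase? An uncapped end can fuse and break again, which would remove markers on the centromere side of the catalogued breakpoint. But the broken ends in established wheat deletion lines have healed by gaining telomeric repeats and are generally inherited stably. These stocks are also verified, so I have no reason to suspect continuing erosion.

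What about a second, hidden deletion? These lines can carry additional losses, but one on another chromosome could not explain why a single-copy marker also disappears from the line lacking 4A. To mislead me, it would have to lie within the retained part of 4AL and happen to cover this very marker. That is possible, but far less likely than the marker lying in the 41% already known to be missing, and a shortlist does not demand certainty.

Does the rearranged history of 4A change the reading? It carries inversions and segments from 5A and 7B, but these long predate the stocks, which share the Chinese Spring background. They complicate comparisons with 4B and 4D without altering the marker's physical location here. Nor does the exact figure of 59% matter, because distal is defined by the breakpoint itself.

Yes, with that pattern I would confidently put the marker on the shortlist for 4AL beyond the 4AL-13 breakpoint.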